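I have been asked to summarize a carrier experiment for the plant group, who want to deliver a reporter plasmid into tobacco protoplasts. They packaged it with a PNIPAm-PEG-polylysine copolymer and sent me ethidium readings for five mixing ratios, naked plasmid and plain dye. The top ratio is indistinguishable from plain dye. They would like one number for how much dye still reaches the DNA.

I cannot answer zero yet. Such carriers may quench ethidium by about 25% themselves, leaving room for real DNA signal in a well that matches plain dye. That size is uncertain, so we must measure ours.

I will request a new plate with identically treated, DNA-free carrier-plus-dye wells (P) at all five concentrations. Approximate relative dye accessibility is then 100 × (S − P)/(D − B), where S is packaged plasmid, D is naked plasmid and B is plain dye. Meanwhile, I will offer only a provisional range.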